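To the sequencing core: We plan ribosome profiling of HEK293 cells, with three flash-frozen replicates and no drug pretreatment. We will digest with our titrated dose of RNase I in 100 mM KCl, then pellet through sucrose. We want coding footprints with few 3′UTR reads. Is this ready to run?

Reply: Cycloheximide artefacts are the usual concern, but your cells never see the drug.

You do have one salt concentration that is never varied, and an abundant background ingredient can hinder an enzyme. Phosphate buffer, for instance, slows the activation of some copper enzymes that cut polysaccharides. In profiling, the corresponding trouble arises with mild micrococcal nuclease digestion at 350 mM salt, which can spare 3′UTR fragments, possibly by slowing the nuclease. Laboratories differ on this, so anyone using those conditions should check a split lysate.

Salt belongs among the digestion conditions and is no wash for these fragments. Lower salt, heavier digestion or RNase I is what reduces them, and you already have two of the three. Keep your 100 mM KCl and RNase I dose, and send all three replicates.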